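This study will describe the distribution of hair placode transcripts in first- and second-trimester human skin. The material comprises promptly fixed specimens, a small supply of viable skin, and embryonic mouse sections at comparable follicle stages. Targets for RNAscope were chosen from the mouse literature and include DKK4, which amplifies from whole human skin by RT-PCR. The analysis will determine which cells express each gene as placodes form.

Conventionally, DKK4 would define placodes and unstained sections would be excluded as failures. That would discard valid data, because native human placodes lack detectable DKK4 staining even when PCR finds traces and other WNT targets are expressed.

We will therefore anticipate a negative and define placodes by EDAR. Probe validation will use human explants given 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours. Vehicle explants will be scored separately from native tissue, as culture raises DKK4. We will record "below detection" only if EDAR and the stimulated control both stain.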